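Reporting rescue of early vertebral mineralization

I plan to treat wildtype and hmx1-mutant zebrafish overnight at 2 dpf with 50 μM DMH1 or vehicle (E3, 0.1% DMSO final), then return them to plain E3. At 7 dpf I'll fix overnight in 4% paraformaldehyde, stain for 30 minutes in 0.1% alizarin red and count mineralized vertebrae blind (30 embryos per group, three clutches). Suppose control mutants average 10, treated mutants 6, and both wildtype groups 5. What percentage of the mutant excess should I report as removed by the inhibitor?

Alizarin red binds calcium in deposited mineral, so I am really counting vertebrae that have enough mineral to cross a visibility threshold. I need to ask whether the mutant count could fall from 10 to 6 without any correction of its early mineralization.

My first thought is that fixation could hide mineral. The newest centra are thin rings, and acidic fixative can leach them overnight. Fresh, neutral-buffered paraformaldehyde should cause much less loss, though, and all four groups receive the same handling. To manufacture this result, it would have to erase about four vertebrae preferentially in treated mutants while leaving the two wildtype groups equal. Wildtype larvae also have faint, newly formed centra, so that seems unlikely.

Next I wonder about general developmental delay, since DMH1 inhibits BMP signaling throughout the larva and vertebrae mineralize in sequence. If the drug merely slowed development, I would expect treated wildtypes to lose vertebrae too. They stay at 5, with room to fall. The delay would therefore need to be both substantial and largely confined to mutants, and nothing here suggests that. Body length measured on the same larvae would be an easy way to document it.

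I would report that DMH1 removed about 80% of the mutant excess in mineralized vertebra number at 7 dpf. The excess is 10 − 5 = 5 with vehicle and 6 − 5 = 1 with inhibitor, so the fraction removed is (5 − 1)/5. I would give the four group means alongside that figure and note that the wildtype count was unchanged.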